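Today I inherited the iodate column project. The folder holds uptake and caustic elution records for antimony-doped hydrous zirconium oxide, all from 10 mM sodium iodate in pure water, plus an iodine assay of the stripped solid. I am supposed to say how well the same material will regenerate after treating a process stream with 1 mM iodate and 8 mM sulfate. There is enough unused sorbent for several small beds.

I could subtract the assayed residue per gram from the expected loading, but this stream will load only a few tenths of a millimole per gram at most. The subtraction might wipe out the whole amount. It also assumes that the stubborn sites fill first, which resistance to elution does not prove.

Borrowing the percentage fails too, because the residue depends on how the bed was loaded. With less iodate and plenty of sulfate, I expect hardly any. Perhaps sulfate takes those sites as well, though dilution could also be responsible.

So I will run the actual stream through unused material until the effluent steadies at feed concentration. Summing concentration drop times fraction volume, negatives included, gives me bound iodate. After a short rinse, I will strip to exhaustion with 0.1 M NaOH and calculate released over bound. I will repeat for several cycles, rinsing and passing 0.1 M HCl to matching inlet and outlet pH between them, and keep the first result apart.

If the balance falls short, I will assay the solid and also check the liquids for iodide, which antimony(III) can produce.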